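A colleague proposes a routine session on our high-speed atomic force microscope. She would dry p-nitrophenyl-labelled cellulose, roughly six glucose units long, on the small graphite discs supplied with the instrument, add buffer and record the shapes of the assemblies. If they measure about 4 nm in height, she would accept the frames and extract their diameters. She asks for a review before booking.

Height is too weak a test. In ordinary liquid tapping mode, these dried and rehydrated chains give poorly tracked round features on graphite and measurable sheets on mica, both roughly 4 nm high. If that carries over to the fast scanner, her diameters would be unreliable despite passing.

She should start with freshly cleaved mica and compare once with graphite, using one batch, one probe and an identically processed water-only graphite blank. Round features that also occur in the blank must not count as cellulose. If only mica gives outlines that survive rescanning, she should use it and report mica-bound dimensions.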